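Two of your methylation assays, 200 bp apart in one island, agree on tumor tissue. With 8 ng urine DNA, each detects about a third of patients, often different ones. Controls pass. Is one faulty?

Probably neither is faulty. Agreement on tissue with scattered detection in urine is what you would expect when each reaction receives only about one tumor molecule. Your 8 ng is roughly 2,400 genome copies, and bisulfite conversion may leave 1,000 or fewer. At 0.1% tumor DNA, that is one target on average, and many wells will get none. Urine DNA is also often fragmented, so sites 200 bp apart tend to be sampled almost independently. Assays on opposite strands also read separate templates after conversion.

The quickest check is to run each assay in four to six replicates on a few discordant samples with DNA to spare. If each assay flips between positive and negative, with late Cq values, sampling is the likely explanation. If a patient is consistently positive with one and negative with the other, suspect patchy methylation or a variant under a primer, and test or bisulfite sequence that patient's tumor. If you have no spare DNA, dilute fragmented tumor DNA into unmethylated DNA at 1, 3, 10 and 30 copies per well. This also reveals a weaker assay, which strong kit controls would hide. Include cancer-free urines, because sporadic false positives can produce the same pattern.

For the next run, use both assays and count either one as positive, scoring the island once by its stronger signal. Full independence would bring you from 33% to about 55%. Both depend on how much the tumor sheds, so plan on roughly 70% of that gain, or close to 50% of patients. Pairs vary widely, so check this against your existing results. False positives add up too, so confirm in cancer-free urines that the extra cases justify them, and recheck the cutoff. Run the assays in one well with different dyes so both see all the template, after confirming that the neighboring primers do not interfere or favor a longer spanning product.

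Then increase the input, aiming for 25 to 50 ng from a larger urine volume. Add EDTA or preservative at collection, elute in a small volume and load all the converted DNA. If sensitivity is still too low, test a second void or add a marker from another gene. Digital PCR would make low counts easier to interpret, but it cannot detect a molecule that never reached the tube.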